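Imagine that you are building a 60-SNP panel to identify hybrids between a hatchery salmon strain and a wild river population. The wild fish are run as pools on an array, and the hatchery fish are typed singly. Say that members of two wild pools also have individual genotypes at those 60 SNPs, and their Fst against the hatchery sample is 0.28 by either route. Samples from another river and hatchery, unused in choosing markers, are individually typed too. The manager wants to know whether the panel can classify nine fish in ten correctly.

A hasty answer here could sell the panel short. Someone sees the word "pools", pushes the parental frequencies toward each other, and reports the power of a panel with less divergence than this one has. The manager might then pay for markers that nobody needs.

You can see where the impulse comes from. Salmon pools on arrays tend to give higher Fst than the same fish typed singly, by around 6% at markers chosen for divergence. When you find that gap, or have no way to look for it, shrinking the simulated divergence is a sensible precaution. But look at what we were given. The same fish, at the panel's own markers, against the same hatchery sample, give 0.28 both ways. We have no excess to remove, so we use the frequencies as they stand.

First, simulate pure wild and pure hatchery fish by drawing two alleles at each SNP from the appropriate population's frequencies.

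Second, make the crosses. An F1 receives one allele from each population. A backcross receives one from an F1 and one from a pure parent. If the manager cares about F2s, cross two F1s as well. Generate plenty of fish in each class.

Third, run those genotypes through the classifier you intend to use on real fish, with the same probability threshold.

Fourth, count the correct assignments class by class. An overall average would let the easy pure fish hide poor results for backcrosses.

Finally, as with any selected panel, repeat the simulation with the other river and hatchery. Markers tend to look their best in the samples used to pick them, however those samples were typed.

If each class comes out at nine in ten or better in both simulations, tell the manager that the panel meets the requirement.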